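## Fast growth inflates native contacts

When a coarse-grained, native-contact (Gō) protein model grows too quickly inside a rigid ribosome tunnel, its fraction of native contacts, Q, comes out artificially high during synthesis. A tenfold speedup from a converged rate can be enough. If you accelerate synthesis assuming that this can only reduce folding, you can mistake the artifact for cotranslational structure, even in a protein that folds only after release.

For a small Cα model that refolds in about 300 ns, allow 100 ns per residue. Expect excess contacts at around 10 ns, and essentially no change from slowing to 1,000 ns.

One possible reason is crowding, with residues arriving faster than the chain diffuses outward. Another is that insertion itself compresses the chain or leaves it unrelaxed near the growth site. Slowing down works either way.

## How far this holds

These intervals apply to Brownian dynamics of the 64-residue protein CI2 in a purely repulsive ribosome, where accelerating growth to 100 ns per residue remains a sound shortcut. The threshold may shift with the protein, friction, tunnel geometry or insertion method. Do not assume that growth without a ribosome is exempt.

## Choosing an interval for another setup

A workable starting estimate preserves the experimental ratio of synthesis time to refolding time:

Simulated interval = real time per residue × (simulated refolding time / experimental refolding time).

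If your setup differs or you want faster growth, compare mean Q at each chain length between your production runs (about 50 trajectories) and about five runs at a tenfold longer interval. Keep your interval if the profiles agree within sampling uncertainty, and otherwise slow down and repeat.

## Keep the stability realistic

Overstabilizing the protein to speed up folding also distorts the outcome. Calibrated chains leave the tunnel and fold, but with contact energy and dihedral barriers both raised by a third, expect roughly a third of chains to lodge there partly folded, most of them temporarily. This is not a like-for-like comparison of contact energies, because the stiffer backbone could also be responsible.

The overstabilized model is still useful for asking whether low Q reflects too little folding time. Use it to generate partly folded chains in the tunnel, then restore the calibrated parameters. Rapid melting shows that those conformations would be unstable even if they had time to form.

## What to do by default

Scale the contact energy and dihedral barriers together to match the experimental folding free energy. Grow small Cα chains that refold in about 300 ns at 100 ns per residue.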